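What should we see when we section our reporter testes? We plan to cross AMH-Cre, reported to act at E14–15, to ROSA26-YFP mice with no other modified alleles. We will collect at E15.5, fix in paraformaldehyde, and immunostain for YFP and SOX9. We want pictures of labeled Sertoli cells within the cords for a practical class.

You are relying on a published time for a genetic switch. Those times can be late, because an event may be well under way before anyone samples it. That catches out people who collect beforehand and assume that nothing has happened. You are collecting afterwards, and "it has happened by then" is just what the date supports. The mark is permanent, so expect YFP in essentially all the SOX9-positive cells of the cords.

The trouble lies in the other direction. This line can fully label Sertoli cells by E12.5, and remove a target protein about a day later. Reports are mixed, so anyone wanting the onset must check their own embryos before E12.5. For your pictures, collect at E15.5 and stain as planned, captioning them "recombined by E15.5".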